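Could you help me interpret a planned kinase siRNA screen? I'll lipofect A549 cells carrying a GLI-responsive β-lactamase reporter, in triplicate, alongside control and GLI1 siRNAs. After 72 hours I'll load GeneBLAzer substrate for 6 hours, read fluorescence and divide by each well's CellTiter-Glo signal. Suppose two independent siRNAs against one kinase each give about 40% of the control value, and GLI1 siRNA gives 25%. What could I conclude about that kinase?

Let's begin with what the assay assumes. GeneBLAzer was developed for living mammalian cells that take up the substrate, trap it with their esterases and hold it behind an intact membrane. CellTiter-Glo assumes that ATP roughly tracks viable cell number. Adherent A549 cells suit both, and the fall to 25% with GLI1 siRNA tells us that most of our signal depends on GLI1.

Could the knockdown simply be killing cells? Fewer cells give less fluorescence, but they also give less ATP, so dividing largely cancels the loss. To reach 40% through sickness alone, we would need survivors that keep their ATP while losing 60% of their reporter signal. Ordinary toxicity tends to lower both, and a fall in ATP per cell would push our value upwards. A selective block of general expression could do it, but that is the less likely reading, and a constitutive reporter would expose it. We should use background-subtracted blue fluorescence for this division, because the blue-to-green ratio already largely corrects for cell number.

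What about off-target silencing? With one duplex, that would be a serious alternative. With two different seed sequences, we would need two separate accidents of similar size. That can happen occasionally in a large screen, but their shared target is the much simpler explanation.

Now we can size the effect. The kinase siRNAs remove 60 points of signal and GLI1 siRNA removes 75, so we have about 80% of the positive control's effect, although that is not a literal share of pathway activity.

We can conclude that the kinase is a strong candidate positive regulator of GLI-dependent transcription in A549 cells. We cannot yet say that it phosphorylates GLI1 or where it acts. Next we would confirm knockdown, measure endogenous GLI1 and PTCH1 transcripts, and rescue with an siRNA-resistant kinase, including a kinase-dead version.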